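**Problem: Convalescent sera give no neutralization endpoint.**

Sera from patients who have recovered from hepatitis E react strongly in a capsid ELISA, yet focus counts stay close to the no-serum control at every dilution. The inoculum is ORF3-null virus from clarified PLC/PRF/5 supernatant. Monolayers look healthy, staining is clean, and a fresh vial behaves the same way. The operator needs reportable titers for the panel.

The usual response is to reconfirm that ORF3 is absent, conclude that the virus must be naked, and blame weak sera. The flaw is that loss of ORF3 does not prove capsid exposure. PLC/PRF/5 cells release this mutant at close to wild-type RNA levels with a quasi-envelope still around it. Even sera with titers in the thousands can then appear inactive, and pelleting the stock will not uncover the capsid.

**Remedy**

1. Strip the envelope, which is the essential correction. Add 0.2 mL of 10% (w/v) sodium deoxycholate in water to 1.8 mL of clarified stock, and leave it for 2 hours at 37°C. Carry a mock-treated tube alongside.
2. Load a 50 kDa polyethersulfone concentrator, spin at about 3,300 × g for 10 minutes, and collect the retained virus.
3. Put virus-free medium through both steps and apply it to the readout cells. Toxicity calls for additional buffer exchanges.
4. Measure focus-forming units again. Matching a wild-type dose by RNA would give roughly fivefold too few foci.
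5. Compare both tubes using known positive and negative sera. If the positive serum gives a dose response only after detergent, shielding explains the failure.
6. Retest the patients in fourfold dilutions, initially trying about 100 focus-forming units and 1 hour at 37°C. Record the reciprocal 50% neutralizing dilution.

**Confirming the repair**

Suspect remaining envelope if foci crop up throughout a positive serum's dilution series. Run treated and mock-treated virus on 10–60% iodixanol for 4 hours at 4°C and 255,000 × g, then assay each fraction for viral RNA. Successful stripping moves the peak from near 1.17 to near 1.24 g/mL.

**Limits**

This advice rests on narrow evidence, so check other strains, producer lines and lysates individually. Drop the detergent only when untreated virus is already dense and neutralized equally well. The recovered titers do not demonstrate protection against the enveloped virus found in blood.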